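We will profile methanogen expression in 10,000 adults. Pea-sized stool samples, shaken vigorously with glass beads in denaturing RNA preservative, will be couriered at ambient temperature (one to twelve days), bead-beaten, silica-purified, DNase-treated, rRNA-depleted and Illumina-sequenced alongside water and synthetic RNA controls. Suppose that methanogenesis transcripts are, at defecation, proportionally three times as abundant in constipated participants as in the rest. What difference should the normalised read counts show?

Denaturing preservative inactivates both RNases and RNA polymerases, and shaking a pea-sized sample with beads disperses it quickly, fixing the profile close to collection. Could twelve unrefrigerated days still distort the comparison? That would require continued transcription or selective loss of methanogen RNA, differing between the groups. Cells cannot stay active in denaturant, modest fragmentation is tolerated by short-read sequencing, and both groups share the same range of courier times. Any consistent under-extraction of methanogens also largely cancels in the ratio. Normalised methanogenesis counts should therefore average about threefold higher in constipated participants, a log2 difference near 1.6, which we will read as a greater share of community transcripts.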